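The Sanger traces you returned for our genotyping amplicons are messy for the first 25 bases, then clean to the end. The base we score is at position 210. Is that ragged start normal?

Yes, that's completely normal. The first 20 to 40 bases of a Sanger read are usually ragged because the shortest fragments separate poorly in the capillary and are partly lost during cleanup. A trace that is clean from base 25 onwards is a good one, and position 210 sits comfortably in the best part of the read, so there's no need to rerun anything.

Trim the start and score as usual. Locate your base by its flanking sequence or by aligning to the reference, since the numbering shifts a little between reads. Check the chromatogram itself as well, because the software can call just the taller peak in a heterozygote. You should see one peak for a homozygote and two overlapping peaks, often of somewhat unequal height, for a heterozygote.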